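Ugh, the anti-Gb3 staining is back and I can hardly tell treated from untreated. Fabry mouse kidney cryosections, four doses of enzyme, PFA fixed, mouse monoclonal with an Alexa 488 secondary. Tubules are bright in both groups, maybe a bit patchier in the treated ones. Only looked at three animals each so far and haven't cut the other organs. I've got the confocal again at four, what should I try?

My best bet is that your anti-mouse secondary is binding endogenous IgG, on top of tubular autofluorescence. Before four, prepare an unstained section and a secondary-only section, plus stained wild-type if you have one. Image everything at settings that don't saturate untreated kidney.

If the unstained section glows, use a far-red secondary next time. If only adding secondary lights it up, block with anti-mouse Fab fragments or use a directly labelled primary.

If both are dark, the signal may be real, since tubules clear poorly and even wild-type tubules contain Gb3. Compare glomeruli and vessels today, then cut liver and heart, which respond better. Avoid alcohols and Triton, which extract Gb3, and save some kidney for LC-MS/MS to settle it. Ask for non-hydroxylated Gb3 separately from the mono- and di-hydroxylated forms, which tend to persist in treated mouse kidney and can mask a response in the total.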